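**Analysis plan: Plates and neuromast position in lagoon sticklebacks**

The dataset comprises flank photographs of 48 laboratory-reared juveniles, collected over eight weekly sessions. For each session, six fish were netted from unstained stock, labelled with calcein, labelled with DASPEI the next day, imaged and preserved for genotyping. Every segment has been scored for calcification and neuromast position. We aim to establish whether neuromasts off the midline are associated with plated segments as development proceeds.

Weekly neuromast counts can be suspect when the same stickleback receives DASPEI repeatedly, although reports are sparse and mixed. Anyone reusing fish should check against stage-matched siblings stained for the first time. Here, every fish was preserved after its only exposure, so that concern does not apply.

We will therefore analyse the scores as recorded. We will order fish by plate count and cross-tabulate plate presence against neuromasts that are absent, midline only or off the midline, treating fish as the replicates. The resulting sequence will describe an association across individuals.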